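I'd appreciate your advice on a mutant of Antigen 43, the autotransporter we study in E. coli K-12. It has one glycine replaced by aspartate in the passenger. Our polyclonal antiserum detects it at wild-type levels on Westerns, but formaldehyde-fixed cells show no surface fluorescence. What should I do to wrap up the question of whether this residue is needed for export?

The usual reading is failed export, but that assumes your antiserum still recognizes the folded mutant. One substitution can apparently bury the accessible epitopes while sparing export, function and Western detection. Evidence for this is sparse, so test yours. Digest intact, unfixed cells with proteinase K and blot beside untreated cells. Passenger loss, with a protease-sensitive periplasmic control preserved, indicates export. Confirm by staining a tag placed far from the mutation. Claim a defect only if surface tag and release are absent and digestion requires permeabilization.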